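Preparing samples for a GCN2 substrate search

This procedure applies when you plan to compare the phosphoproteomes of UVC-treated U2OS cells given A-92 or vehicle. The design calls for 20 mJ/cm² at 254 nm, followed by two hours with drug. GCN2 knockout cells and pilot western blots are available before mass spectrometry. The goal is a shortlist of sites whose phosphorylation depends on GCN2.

1. Pilot vehicle and twofold A-92 steps from 1.25 to 20 µM, with and without UVC, on the planned schedule. Every candidate site will depend on this dose choice.

2. Blot phosphorylated and total eIF2α and GCN2. In this system, about 5 µM suppresses the eIF2α Ser51 rise yet largely spares GCN2 Thr899, so chasing Thr899 invites overdosing. Agreement between laboratories is incomplete, so verify the pattern here.

3. Calculate R, phosphorylated divided by total eIF2α, to correct for loading. The fraction remaining is (R for UVC plus drug − R for unstressed vehicle) / (R for UVC plus vehicle − R for unstressed vehicle).

4. Irradiate the knockout alongside to confirm GCN2 dependence, because PERK, PKR and HRI also act on Ser51.

5. Reject doses that raise R without UVC, as about 20 µM does. They would add drug-induced phosphorylation to your dataset.

6. Prepare the first mass spectrometry samples at the lowest acceptable dose that brings the fraction near zero, even if Thr899 is still prominent.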